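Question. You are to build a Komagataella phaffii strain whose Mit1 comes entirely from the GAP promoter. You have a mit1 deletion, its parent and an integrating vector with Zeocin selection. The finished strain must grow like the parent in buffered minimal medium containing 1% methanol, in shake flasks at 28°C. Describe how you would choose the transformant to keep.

Model answer. This design removes a regulator's own induction while demanding normal performance under inducing conditions. A constitutive replacement need not reach the induced level, and its output may even drop when conditions change. Screening before that change cannot reveal the deficit.

Here the change is from glucose to methanol. Insufficient Mit1 lowers expression of AOX1 and DAS, whose products make and consume formaldehyde. Picking a tidy single-copy integrant that thrives on glucose would therefore deliver a strain that misses the specification.

One GAP-driven copy is too little, giving slow methanol growth and delayed formaldehyde clearance, so selection must be a dosage experiment. Collect strains with one, two and possibly three verified copies, and complement the deletion under the native promoter as a control. Measure MIT1, AOX1, DAS and FLD1 transcripts before the shift and hourly for four hours, normalising to ACT1 and calibrating every strain to the glucose-grown control. Follow growth for several days, assaying supernatant formaldehyde with Nash reagent alongside.

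Keep the lowest dosage that matches the control in both growth and clearance. Two copies should restore growth, but will not restore the normal response to methanol concentration. Any later work needing that response should use the native promoter.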